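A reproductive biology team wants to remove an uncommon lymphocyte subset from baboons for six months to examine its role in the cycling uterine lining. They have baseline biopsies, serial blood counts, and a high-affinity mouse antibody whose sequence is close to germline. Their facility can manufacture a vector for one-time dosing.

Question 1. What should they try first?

They should pilot unchanged mouse variable domains on host-matched, half-life-extended IgG1-LS, using intramuscular AAV9 with three miR-142 target sites and no immunosuppression.

Question 2. Why not graft the frameworks, given how often monkeys reject vectored HIV antibodies?

Those antibodies are heavily mutated and can exaggerate the danger. Simple chimeras can deplete for months, and grafting risks affinity.

Question 3. What would change the plan?

Rising anti-drug antibodies with plunging serum levels and returning cells would. The evidence is limited and comes from macaques, so they must monitor all three.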